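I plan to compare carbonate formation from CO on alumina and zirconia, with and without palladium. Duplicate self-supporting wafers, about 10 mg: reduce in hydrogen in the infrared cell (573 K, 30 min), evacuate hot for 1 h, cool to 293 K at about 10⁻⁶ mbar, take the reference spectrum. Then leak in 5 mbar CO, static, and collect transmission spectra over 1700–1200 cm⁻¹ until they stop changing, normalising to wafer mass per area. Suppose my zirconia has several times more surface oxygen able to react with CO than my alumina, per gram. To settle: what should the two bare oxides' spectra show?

To give a band, CO has to take up surface oxygen and the product has to stay on the wafer. I take your supposition to describe the oxides after reduction and evacuation, since oxygen or hydroxyls removed then are no longer available.

Could background gas supply the carbonate instead? In a cell of roughly 100 mL, 5 mbar is about 20 µmol of CO, whereas 10⁻⁶ mbar is a few picomoles. A wafer might plausibly form tens to hundreds of nanomoles of carbonate. Residual gas is far too scarce to compete, and whatever accumulates during cooling is already in your reference. Even 10 ppm of CO₂ in the dose would add only about 0.2 nmol. The CO itself is in ample excess, so it will not cap both oxides at the same level.

The oxidised carbon could also leave as CO₂. To erase the difference, zirconia would have to lose most of its product while alumina kept its own. That is unlikely, because activated zirconia binds CO₂ well at 293 K, the cell is closed, and you measure without pumping. Diversion into formate generally needs more heat, and molecularly adsorbed CO absorbs outside your window.

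Finally, the retained carbon divides between bicarbonate and differently bound carbonates, which have different absorption coefficients. This will distort the ratio, but is unlikely to cancel a severalfold difference. Your normalisation correctly puts the comparison on a per-gram basis.

Bare zirconia should therefore show clearly stronger carbonate-region absorption than bare alumina at the plateau. Expect weak bicarbonate bands on alumina at roughly 1650, 1440 and 1230 cm⁻¹. On zirconia, expect bicarbonate near 1620, 1430 and 1225 cm⁻¹, probably with bidentate carbonate near 1560 and 1320 cm⁻¹. The integrated areas should give you the ranking, though not the exact ratio of reactive oxygen.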